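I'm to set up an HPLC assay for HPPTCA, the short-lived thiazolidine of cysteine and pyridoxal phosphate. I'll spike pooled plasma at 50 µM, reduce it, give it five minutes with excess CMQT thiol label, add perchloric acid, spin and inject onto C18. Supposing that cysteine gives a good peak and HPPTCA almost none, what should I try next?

I'd be looking at just one moment in a mixture that still contains live reagent. Such mixtures can keep converting one form into another, and a detector may see only one of them. Refrigerated respiratory syncytial virus is like that: its fusion protein refolds over days, so a shape-specific antibody gives different answers as the sample ages.

There the detected form disappears, but mine has to be made. CMQT reaches HPPTCA's sulfur only slowly, after acidification, probably once the ring opens. I could easily mistake unfinished labelling for decay, and ice and haste would then keep the signal low.

So I'll try waiting. The peak builds for about five hours at room temperature and lasts at least 48, with little change in cysteine. I'll leave the acidified mixture on the bench, surplus CMQT included, and spin and inject portions hourly and again next day. If it levels off as expected, every sample and calibrator gets five hours before centrifugation.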